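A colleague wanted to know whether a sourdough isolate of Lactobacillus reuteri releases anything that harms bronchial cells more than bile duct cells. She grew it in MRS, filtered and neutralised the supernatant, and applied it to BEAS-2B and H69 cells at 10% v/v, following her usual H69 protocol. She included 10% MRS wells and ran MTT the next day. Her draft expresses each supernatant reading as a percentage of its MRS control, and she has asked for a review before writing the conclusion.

Each reading from such a plate combines two effects, that of the bacterial products and that of the broth carrying them. MRS alone can halve the BEAS-2B signal at around 3% within a day, while H69 takes about ten times more. Her 10% dose may thus leave H69 largely intact while overwhelming BEAS-2B. Neutralising does not remove this toxicity. Nor can her matched control rescue the comparison, because dividing one small residual signal by another gives an unstable ratio.

She should repeat the work as follows.

First, titrate uninoculated, pH-matched MRS on each line, keeping the medium, seeding density and exposure time of the real experiment. Mix 80 µL of broth with 1,920 µL of medium to make 4%, then carry 1 mL into 1 mL of medium six times to reach 0.0625%. Expect damage to BEAS-2B at 4% and 2%. Give H69 the same series, plus doses towards 40%. Dilute the neutralised supernatant identically.

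Second, calculate viability as 100 × (treated − blank)/(untreated − blank), counting a loss of 30% or more as cytotoxic. Each line's ceiling is the highest broth dose that leaves about 90% viability. For BEAS-2B, it may well fall below 1%. The guide values have a narrow evidence base, so her own curve must decide.

Third, below the ceiling, divide supernatant viability by matched broth viability. She should also plot both curves relative to untreated cells. If they overlap, she has shown no toxicity beyond the broth's.

Fourth, compare the lines at a dose that both tolerate. Alternatively, she can compare their ratios of broth IC50 to supernatant IC50, with confidence intervals. The 10% wells remain only a reference.

Finally, if she needs greater exposure, she can collect the material retained by a 10 kDa filter and dilute it in RPMI. This keeps vesicles and large molecules but loses small metabolites, so her conclusion would cover only that fraction.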